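Growing cells under a handicap enriches those that escape it. In yeast, a CRISPR plasmid carrying the same promoter twice gives large colonies that are often unedited. The repeats probably recombine and discard the editing machinery, freeing those cells from the cost of cutting and repair.

Similarly, when a gene editor is delivered to human cells with polyethylenimine, the edited fraction can shrink although the edit is harmless. Edited cells probably received the most toxic reagent and get outgrown. Both cultures come to favour whoever was spared.

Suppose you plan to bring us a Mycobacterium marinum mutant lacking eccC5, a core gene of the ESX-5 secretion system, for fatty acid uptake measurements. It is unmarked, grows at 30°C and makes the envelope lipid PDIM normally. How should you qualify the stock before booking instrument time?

Your strain has survived losing a normally essential gene, and such a hurdle favours cells with a compensating change. Here the known escape is a leaky outer membrane, which could hide an uptake defect. Unlike the unedited yeast, these escapers have the intended genotype, so PCR will pass them.

So can lipid analysis, because ESX-5 mutants can be leaky while making PDIM. Please test the parent, mutant and complemented mutant in triplicate, using discs of 200 µg ampicillin with 25 µg clavulanic acid. If both derivatives show enlarged inhibition zones, although complementation restores PE_PGRS protein secretion, assume a secondary defect. Credit eccC5 only with what complementation reverses.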